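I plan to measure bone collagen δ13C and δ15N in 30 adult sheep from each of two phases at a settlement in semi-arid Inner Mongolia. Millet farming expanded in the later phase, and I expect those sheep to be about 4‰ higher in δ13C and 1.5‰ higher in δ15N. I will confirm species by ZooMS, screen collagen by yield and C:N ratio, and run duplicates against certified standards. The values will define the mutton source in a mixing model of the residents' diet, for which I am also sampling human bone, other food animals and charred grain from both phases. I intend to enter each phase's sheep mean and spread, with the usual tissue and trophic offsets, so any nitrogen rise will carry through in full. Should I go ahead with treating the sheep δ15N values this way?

A rise of 1.5‰ could come from manured millet fodder, grazing on dunged ground or a drier climate, and these values alone will not separate them. For the mixing model, though, I do not need the cause. Whatever raised the nitrogen value of the sheep's diet should have raised muscle along with collagen, and people eating that muscle would inherit the shift. Subtracting it would risk crediting the residents with more animal protein than they ate.

The later flock may well have included both millet-fed animals and animals kept on the steppe. That would broaden the distribution, or even split it, but people eating mutton over many years would average across both. Thirty sheep per phase should estimate that average reasonably well, and I am carrying the spread forward too.

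Could the bones I measure differ from the animals eaten? Using adults leaves out lambs, whose fragile bones also preserve less well and whose tissues can be enriched by suckling. But that enrichment fades after weaning, and very young lambs yield little meat, so I expect a small effect. Collagen screening could skew the sample if it removed one feeding group, but preservation depends mainly on burial conditions, and nothing here suggests that such groups were buried differently. ZooMS deals with goats passing as sheep, while the quality checks and standards make degradation or instrument drift an unlikely source of the shift.

The more serious possibility is that manuring raised the grain's δ15N as well, so that I would attribute to mutton a human increase that really came from millet. That would matter if I borrowed crop values or used one baseline throughout. I am measuring charred grain and the other food animals from both phases, however, so each population will be compared with its own foods. Millet and millet-fed mutton may lie closer together in carbon, which could widen the estimates, but that would be real uncertainty about the diet.

I am confident the treatment is sound. I will go ahead with each phase's measured mean and spread and the usual offsets, letting any nitrogen rise carry through in full.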